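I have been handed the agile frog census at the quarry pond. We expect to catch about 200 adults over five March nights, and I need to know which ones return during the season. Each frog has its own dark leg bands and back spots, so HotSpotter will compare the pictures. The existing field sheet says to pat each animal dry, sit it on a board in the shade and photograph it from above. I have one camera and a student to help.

A sitting frog folds away the very bands I need. Even dried and shaded, its muscles and skin bumps cast shadows that HotSpotter can mistake for pigment. Water largely removes those shadows and the gloss, but a swimming frog keeps changing pose. So my student will briefly hold each frog under shallow, clean water in a plain tub, back upwards, gently drawing its legs backwards by the ankles without twisting or fully straightening them. I will shoot straight down, keep that pose every time, and check it on known recaptures.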